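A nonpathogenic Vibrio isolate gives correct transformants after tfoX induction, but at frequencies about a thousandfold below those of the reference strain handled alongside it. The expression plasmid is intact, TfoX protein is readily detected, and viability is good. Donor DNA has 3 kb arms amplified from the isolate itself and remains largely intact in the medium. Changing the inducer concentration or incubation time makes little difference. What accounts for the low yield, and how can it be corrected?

The likeliest cause is too little QstR, which several DNA uptake genes require alongside TfoX. Its expression often depends on quorum sensing, which can be defective in natural isolates. Place qstR downstream of tfoX in one inducible operon and compare with tfoX alone. Responses vary by strain, but a large increase would both support the diagnosis and correct the problem.

If yield stays low, sequence hapR/luxR and complement it if disrupted. If it is intact but a LuxR-responsive reporter stays dim in dense culture, try deleting luxO to relieve its repression, then recheck growth.

If that fails, consider two alternatives:

- The uptake machinery may be defective. Inspect the pilus genes, comEA, comEC, dprA and comM, which is sometimes interrupted by a mobile element, and complement any broken gene. Check transcripts too, since intact genes may not be induced.
- Restriction may limit unmethylated donor DNA. Compare PCR product with genomic DNA from one of the isolate's transformants. A disproportionate gain relative to the reference suggests deleting the restriction endonuclease.

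For only a few edits, scale up or use conjugative allelic exchange.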